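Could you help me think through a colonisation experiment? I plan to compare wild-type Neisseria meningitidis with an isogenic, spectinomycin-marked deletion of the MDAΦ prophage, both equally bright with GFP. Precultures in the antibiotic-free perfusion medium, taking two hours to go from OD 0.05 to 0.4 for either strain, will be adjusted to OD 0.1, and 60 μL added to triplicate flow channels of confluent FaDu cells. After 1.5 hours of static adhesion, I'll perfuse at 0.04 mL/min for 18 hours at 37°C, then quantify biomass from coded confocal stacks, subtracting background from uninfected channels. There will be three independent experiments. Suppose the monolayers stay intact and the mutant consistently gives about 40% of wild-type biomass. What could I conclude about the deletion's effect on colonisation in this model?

My first thought is whether the mutant could simply grow more slowly. Reaching 40% of wild-type biomass means falling about 1.3 doublings behind. Both strains, though, manage three doublings in two hours in the very medium being perfused, without spectinomycin, so neither the deletion nor the marker carries an evident growth cost.

Could a difference too small to notice accumulate? With 40-minute doublings sustained for 18 hours, a 5% deficit would suffice. But that requires 27 doublings from an inoculum of roughly several million bacteria, far beyond what a channel could hold even if few attached. The retained population can probably increase by only about seven to ten net doublings, with nutrient supply and shedding increasingly setting its size. Over that span I would need a growth deficit of roughly 15%, which should leave the mutant preculture near OD 0.3 when the wild type reaches 0.4. That makes a general growth defect an unlikely explanation.

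I also wonder whether the imaging could misrepresent the amount of bacteria. Equal GFP brightness and background subtraction leave little room for a 2.5-fold optical artefact, and intact monolayers mean that neither strain has lost its surface for attachment.

I would conclude that the MDAΦ deletion reduces colonisation of FaDu monolayers under this flow by about 60%, measured as biomass at 18 hours, which supports a contribution of the prophage to colonisation in this model. The endpoint does not distinguish initial adhesion from later accumulation or retention, but the overall colonisation defect stands.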